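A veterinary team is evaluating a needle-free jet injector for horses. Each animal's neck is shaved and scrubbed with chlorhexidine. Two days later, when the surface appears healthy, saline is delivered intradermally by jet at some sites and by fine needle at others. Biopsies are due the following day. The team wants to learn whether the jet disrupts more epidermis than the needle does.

Question 1. What should the team expect at the needle sites?

Besides the puncture, there may be focal ulcers and mixed perivascular dermatitis, even a centimetre from the entry point. Shaving and scrubbing can leave these microscopic lesions in horses days afterwards. Neither the waiting period nor a healthy appearance ensures an intact control.

Question 2. Would equal ulcer scores show that the jet is harmless to the epidermis?

They would not, because preparation injury at both kinds of site could mask injury from the device. The team should also biopsy prepared, uninjected skin and untouched skin, score the epidermis blind, and compare within each horse. Similar ulcers across all prepared sites implicate preparation. Only an excess can be assigned to the jet.

Question 3. How could the next experiment give a clearer answer?

The team could clip gently before dosing and delay shaving until the moment of sampling, leaving inflammation little time to arise. This alternative is untested and healing times are uncertain, so pilot biopsies should first confirm that control epidermis is intact.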